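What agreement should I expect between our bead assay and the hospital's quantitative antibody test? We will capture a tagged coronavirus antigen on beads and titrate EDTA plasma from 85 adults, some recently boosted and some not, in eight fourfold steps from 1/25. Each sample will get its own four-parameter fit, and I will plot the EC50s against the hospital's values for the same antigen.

Notice that each sample will be judged against its own fitted maximum. Doing that to any measurement removes differences in overall size. It is harmless when all the maxima are alike, but when they carry information, that information never reaches the final plot.

Your fit puts height into Top, and you intend to keep only EC50. Two plasmas with a hundredfold difference in signal at every dilution would thus tie, and low curves would generally be overrated relative to high ones. Be prepared for weak correlation or none, which you might mistake for a failed bead assay. I cannot promise that outcome, because the evidence is limited to one format in one laboratory.

In that format, plasmas level off at heights spread over as much as four orders of magnitude. The cause is unknown, but even near-plateau signals follow antibody level much better than EC50 does.

Include antigen-free beads in every well, and overlay your curves in their original units. If the heights diverge, do not force a shared Top. Subtract the empty-bead signal and integrate over an identical log-dilution range for everyone. Also calculate log(antigen-bead signal / empty-bead signal) at 1/100. Compare both with the hospital's values by Spearman correlation, where I would expect them to outperform EC50.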